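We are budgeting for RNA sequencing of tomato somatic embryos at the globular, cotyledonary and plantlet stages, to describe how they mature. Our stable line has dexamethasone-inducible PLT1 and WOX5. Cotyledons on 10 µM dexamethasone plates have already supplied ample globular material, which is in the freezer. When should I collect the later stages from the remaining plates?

Those plates are unlikely to supply them. With dexamethasone everywhere, tomato structures stop at the globular stage, so your frozen samples may also misrepresent embryos that mature. Collect the whole series from bead-induced explants, which make fewer embryos but can yield plants.

Gel 10 µl droplets of sterile 1.6% alginate in excess 1% calcium chloride. Equilibrate them for longer than an hour in liquid Murashige and Skoog medium (vitamins, 20 g/l sucrose, 0.5 g/l MES, pH 5.8), and again with 10 µM dexamethasone added. Put them on the adaxial side of young cotyledons, on plates free of hormones and dexamethasone. A two-hour load and a single bead, kept on until embryos show, are sensible guesses.

Sample by appearance from around week four. Move cotyledonary embryos off inducer, expecting shoots near week eleven.

Yields are not established, so before paying for libraries, count cotyledonary embryos and rooted plants per explant alongside solvent-only beads and a few dexamethasone plates. Use those counts to size the collection.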